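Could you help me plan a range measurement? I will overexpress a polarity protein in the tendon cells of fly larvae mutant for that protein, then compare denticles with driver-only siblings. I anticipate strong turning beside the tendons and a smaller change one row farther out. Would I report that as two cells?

Weak shifts two cells away appear in mutant larval skin even without the protein's binding partner, so they are likely nonspecific. Add partner-lacking larvae carrying the driver, with and without your transgene, on a matched background. Score blind, confirm that their adjacent rows do not clearly repolarise, and measure each mutant's shift from its own baseline. Your outer row counts only if it shifts clearly more than the control's, in the direction the intervening row turns. Short of that, report one cell as your best estimate.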